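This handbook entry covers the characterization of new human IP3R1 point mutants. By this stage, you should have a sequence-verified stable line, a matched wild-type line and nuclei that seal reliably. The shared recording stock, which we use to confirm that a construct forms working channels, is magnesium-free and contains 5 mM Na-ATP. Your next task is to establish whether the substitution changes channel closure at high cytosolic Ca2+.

The shared stock saturates the receptor with free ATP, which can make defective inhibition look normal.

1. Compare genotypes in Mg-free 100 µM Na-ATP with 1 µM IP3, because ATP's EC50 is about 150 µM. Adjusting IP3 is no substitute.
2. Buffer and measure free Ca2+ in every solution, because ATP binds it.
3. Include 30, 100 and 300 µM Ca2+, because lowering ATP moves inhibition rightward. Look for higher mutant open probability there.
4. Repeat at 5 mM ATP, because masking is documented for only one site and yours may differ.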